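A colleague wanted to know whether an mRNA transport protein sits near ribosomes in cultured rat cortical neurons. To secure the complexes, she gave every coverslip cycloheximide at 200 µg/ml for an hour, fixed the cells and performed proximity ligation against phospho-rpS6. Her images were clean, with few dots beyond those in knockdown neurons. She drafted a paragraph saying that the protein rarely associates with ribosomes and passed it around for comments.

Every neuron spent an hour in high-dose cycloheximide while still alive. That exposure can reduce a regulator's proximity signal and induce eIF2α phosphorylation, which indicates arrested initiation. Her sparse dots could therefore reflect an association lost before fixation, even with ribosomes still on their messages.

She should hold the paragraph and repeat the assay with four arms. Vehicle provides the reference, and cycloheximide at 100 µg/ml for 15 minutes at 37 °C is the candidate preservative. Her original treatment and puromycin become separate disruption controls.

For each arm, she should subtract knockdown dots per cell, then divide by the similarly corrected vehicle count. Sister cultures need blots for her protein and for the phosphorylated and total forms of eIF2α and rpS6. The short treatment qualifies if its ratio is about one and eIF2α phosphorylation has not risen. Otherwise, she should reduce or drop it. Markedly fewer dots in both disruption arms, without loss of epitopes, would support a translation-dependent association.

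These conditions rest on a single protein in HeLa cells, so neurons may need different ones.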